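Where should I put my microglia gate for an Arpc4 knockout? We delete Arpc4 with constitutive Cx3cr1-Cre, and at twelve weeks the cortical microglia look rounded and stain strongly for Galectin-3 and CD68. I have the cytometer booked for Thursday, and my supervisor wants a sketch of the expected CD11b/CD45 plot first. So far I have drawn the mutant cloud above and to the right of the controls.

Keep the mutant cells in the CD45-low band and draw two populations, one near controls and one much lower on CD11b. Your diagonal shift comes from inflammation. After developmental Arp2/3 loss, activation markers can rise while identity markers fall, so reactive histology does not predict higher CD45. A standard CD11b gate could discard your most altered cells.

On Thursday, gate live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G. View the whole CD11b range before setting any threshold, with a fluorescence-minus-one tube to locate background. Do not require P2RY12 or TMEM119, since both can fall.

If two populations appear, report low/(low + high) for each mouse, plus CD45 and CD11b intensities in each gate. One overall median would hide the split. Include Cre-only controls, and confirm the loss in sections by scoring CD11b among IBA1-positive cells, after validating IBA1 against nuclear PU.1.

The evidence for this pattern is limited to one model, so measure your own proportions and check for a small CD45 increase.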